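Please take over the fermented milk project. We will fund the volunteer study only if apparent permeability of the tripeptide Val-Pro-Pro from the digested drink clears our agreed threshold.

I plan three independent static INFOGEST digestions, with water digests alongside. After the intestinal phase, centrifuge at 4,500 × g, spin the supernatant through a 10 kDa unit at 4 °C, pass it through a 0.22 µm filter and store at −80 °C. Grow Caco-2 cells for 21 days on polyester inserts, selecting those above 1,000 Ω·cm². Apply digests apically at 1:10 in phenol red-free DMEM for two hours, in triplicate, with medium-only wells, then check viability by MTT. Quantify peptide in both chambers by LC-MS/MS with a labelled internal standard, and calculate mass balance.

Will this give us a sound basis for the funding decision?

Because funding hangs on an absolute threshold, we need to ask what could move the permeability value besides the peptide's own behaviour. Pancreatic proteases could attack the cells, but the 10 kDa filter should remove them. Peptide lost during filtration matters little because we measure the donor concentration, and the labelled standard should correct for different ion suppression in the two chambers. Brush-border enzymes might release Val-Pro-Pro from longer fragments, though substantial net production should show in the mass balance.

The filter will, however, pass free bile salts and fatty acids. The usual 10 mM bile in INFOGEST could leave up to roughly 1 mM after dilution, and together with digested milk fat this may loosen tight junctions without killing cells. That matters because Val-Pro-Pro probably crosses mainly between cells, and so little normally passes that a modest leak could multiply the result.

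Would we notice? Resistance above 1,000 Ω·cm² describes the monolayer before exposure. MTT reports metabolism, which can remain normal while junctions open. Mass balance would also look fine, since leaked peptide is still recovered. The water digests and medium-only wells contain essentially no Val-Pro-Pro, so they cannot reveal its leakage, and the water digest lacks the drink's fatty acids anyway. We could therefore pass every check and clear the threshold because we had compromised the barrier. Conversely, tight Caco-2 layers tend to understate intestinal passage, but that is a familiar limit of the model for which the threshold was agreed.

I would proceed with one addition, which is to measure barrier integrity during exposure. We should include a paracellular marker such as Lucifer yellow in the digest and control wells, and accept permeability values only where its passage stays within a preset limit close to medium alone. I cannot say whether this dilution will cause leakage, since findings vary from one lab to another, but I am confident that the present checks could miss it, leaving a real risk of funding the study on an artefact.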